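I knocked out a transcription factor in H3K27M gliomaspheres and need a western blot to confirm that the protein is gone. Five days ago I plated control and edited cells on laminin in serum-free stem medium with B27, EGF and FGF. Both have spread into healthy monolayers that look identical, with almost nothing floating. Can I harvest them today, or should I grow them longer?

Rinse and lyse both monolayers today. Waiting weeks for spheres to return, and harvesting them separately, matters when serum pushes cells to differentiate, because attached controls can then silence the factor. Your cells are in stem medium with growth factors, and they flattened because laminin gives them something to grip. Load equal amounts of protein, probe for the factor, and include a loading control. A clear band of the expected size in controls that is missing from edited cells supports the knockout.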